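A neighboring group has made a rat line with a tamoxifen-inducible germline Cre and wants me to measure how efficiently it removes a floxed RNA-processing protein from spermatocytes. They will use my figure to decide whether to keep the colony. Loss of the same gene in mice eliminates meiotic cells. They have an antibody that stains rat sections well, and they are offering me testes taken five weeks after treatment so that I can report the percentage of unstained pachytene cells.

A five-week percentage could condemn a perfectly good line. Spermatocytes can clear a protein in days without dividing. Should the depleted cells die and their precursors stall, I would be scoring mainly the survivors that Cre missed and calling that poor efficiency.

I will ask instead for rats at 0, 2, 4, 6 and 8 days after the final treatment, with tamoxifen-dosed controls. If they cannot spare that many, I will start with days 0, 2 and 4.

After confirming that the markers work in rat tissue, I will assign tubule stages by peanut agglutinin and tally SYCP3-positive, H1t-positive pachytene cells per cross-section, adding TUNEL to see which stage is dying. In the same sections I will record the protein-negative share of pachytene cells and, separately, of zygotene cells. Neither shortcut will do, since spreads omit absolute numbers and whole-organ blots blend depletion with cell loss.

The pachytene tally multiplied by its negative share tells the group how many usable cells they get per tubule. I will report efficiency, and recommend collecting, at the first point where most lack the protein and the tally remains close to normal. If tally and share later decline together while zygotene cells remain negative, that points toward death or upstream arrest. They should still stain every experimental rat, as induction will vary.

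To tell them what the line can test, I will work backward using the duration of rat pachytene, which is longer than the mouse's week. Protein and normal RPA2 foci in day 0 zygotene cells would suggest that early defects in late pachytene arose after synapsis was established.

My sampling days come from sparse mouse evidence and may not transfer. If rat counts are undiminished on day 8 and depletion is still rising, I will request later animals before judging the colony.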